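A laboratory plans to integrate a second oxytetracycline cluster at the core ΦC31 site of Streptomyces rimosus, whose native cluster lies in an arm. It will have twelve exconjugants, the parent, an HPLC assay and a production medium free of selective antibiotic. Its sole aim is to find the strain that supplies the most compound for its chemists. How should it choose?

Selection might be feared to depress the exconjugants' yields, but the production medium contains no selective drug.

More interestingly, one manipulation changes both a quantity and its placement, so either may be credited with the other's effect. Similarly, light attributed to a tagged protein can come partly from the delivery particles carrying it. Here, one relocated cluster can sometimes match two copies. Laboratories' results differ, so anyone claiming a dosage effect should test a strain carrying only the relocated copy.

That error, however, requires an explanation to be claimed, and this laboratory needs none. The chemists receive the same compound whichever change raised the titer. Ferment the exconjugants beside the parent in replicate flasks, measure titers, retest the leaders, and keep the most reliable high producer.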